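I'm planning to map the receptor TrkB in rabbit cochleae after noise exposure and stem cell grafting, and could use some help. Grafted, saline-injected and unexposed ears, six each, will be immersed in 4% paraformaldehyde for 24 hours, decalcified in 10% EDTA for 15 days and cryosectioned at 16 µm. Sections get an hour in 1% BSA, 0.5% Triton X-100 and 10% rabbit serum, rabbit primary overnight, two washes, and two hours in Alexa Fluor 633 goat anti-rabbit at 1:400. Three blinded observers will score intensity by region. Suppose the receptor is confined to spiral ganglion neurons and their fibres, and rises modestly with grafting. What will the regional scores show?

Consider what your secondary will find on these sections. Goat anti-rabbit recognizes rabbit IgG generally, so it cannot distinguish your primary from the tissue's own immunoglobulin, fixed in place in these unperfused ears. Your block adds more: 10% rabbit serum contains roughly 1 mg/mL IgG, against typically a few µg/mL of primary. Washing removes much of it, but even a small retained fraction can rival the specific signal.

That background would not cancel between groups. Noise, injection and grafting can increase vascular leakage and inflammation, and the graft may provoke antibodies of its own. Grafted ears could therefore be brighter because they contain more IgG, mimicking the rise you hope to see. Blinded observers would faithfully score the same artifact.

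I expect widespread fluorescence, including in regions without TrkB, such as the stria vascularis, spiral ligament, limbus and vessels. The ganglion and fibres may stand out somewhat, but the scores will not show their true confinement, and a modest increase will probably be obscured or inseparable from differences in IgG.

Before using the study sections, switch to normal goat serum and a non-rabbit primary validated for rabbit TrkB, such as a mouse antibody, with a goat secondary cross-adsorbed against rabbit IgG. A directly conjugated primary would also work. Changing the serum alone leaves the endogenous IgG problem. Include sections without primary from every group; under the present protocol, I would expect them to look much like the fully stained ones.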